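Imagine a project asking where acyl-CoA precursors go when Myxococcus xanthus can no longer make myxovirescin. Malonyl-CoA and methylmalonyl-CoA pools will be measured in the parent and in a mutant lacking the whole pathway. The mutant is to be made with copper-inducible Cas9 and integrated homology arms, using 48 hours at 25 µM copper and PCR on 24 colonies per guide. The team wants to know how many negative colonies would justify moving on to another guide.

Before rejecting any guide, give the cells 200 µM copper for about 4 hours. The reason follows from what a negative screen measures.

Each colony carries the deletion with some probability f. Among n independent colonies, the chance of finding none is

P = (1 − f)^n.

A good guide under mild induction has f near 0.1, so 24 colonies miss it only about 8% of the time. But f depends on induction as well as on the guide, and when it is close to zero, picking more colonies achieves little. For some guides that fail at 25 µM, a short, strong pulse raises f to roughly 0.01–0.02. So few deletion colonies underlie that range that it serves only for planning. The pulse far exceeds the 35–45 µM at which continuous induction nearly stops growth, and it is thought to work by supplying more Cas9 while keeping the damage brief.

At f = 0.01, a screen of 24 colonies would still miss the deletion nearly 80% of the time. Solving for a 5% risk gives

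n = ln(0.05) / ln(0.99) ≈ 300.

The procedure therefore needs both the pulse and the larger screen.

1. Grow the strain carrying the guide without copper.
2. Add 200 µM copper for one generation, about 4 hours.
3. Plate without copper at several dilutions, using plenty of plates because survival is hard to predict.
4. Count the survivors. If there are too few, repeat with a shorter pulse or a lower dose.
5. Screen about 300 colonies by junction PCR, then purify the positives and confirm that the cluster is absent.

If a deletion is confirmed, take that strain forward to the acyl-CoA measurements. If about 300 colonies are negative after the pulse, replace the guide, trying more than one cut position.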